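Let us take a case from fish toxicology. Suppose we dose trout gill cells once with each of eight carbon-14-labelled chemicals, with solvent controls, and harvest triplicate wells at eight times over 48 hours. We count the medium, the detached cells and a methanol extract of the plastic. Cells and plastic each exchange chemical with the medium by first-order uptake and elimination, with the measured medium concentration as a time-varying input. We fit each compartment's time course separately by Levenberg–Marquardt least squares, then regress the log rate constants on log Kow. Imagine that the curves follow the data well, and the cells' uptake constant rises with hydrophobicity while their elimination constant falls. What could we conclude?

We would naturally read this as showing that more hydrophobic chemicals are taken up faster per unit of medium concentration and released more slowly, so that they accumulate more.

We might hesitate because cells and plastic compete for the same medium, yet we fitted them separately. That would bias the constants if we had assumed constant exposure, or if chemical passed directly between plastic and cells to an important degree. Here, however, each exchanges with the medium, whose concentration we measured. Whatever the plastic removes or returns is already included in the input to the cell equation. A joint fit would weight measurement errors differently and might shift the estimates a little, but with curves that follow the data well, we have no reason to expect it to overturn trends across eight chemicals.

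The straightforward reading therefore holds. Over the range tested, the ratio of uptake to elimination constants, which is the steady-state cell-to-medium concentration ratio for the label, rises with Kow, and both faster uptake and longer retention contribute.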